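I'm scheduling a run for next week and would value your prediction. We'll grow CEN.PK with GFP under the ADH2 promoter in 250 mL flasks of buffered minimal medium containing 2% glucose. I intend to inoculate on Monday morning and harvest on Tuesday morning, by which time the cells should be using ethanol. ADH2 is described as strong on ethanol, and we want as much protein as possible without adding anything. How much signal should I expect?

Expect little. That description holds for fresh ethanol medium. When CEN.PK reaches ethanol by exhausting glucose in minimal medium, ADH2 delivers something like a thirtieth of that expression, and waiting until Wednesday won't rescue it.

I would change the run as follows. Add SSA1-GFP and HXT7-GFP strains, since both promoters rise after the diauxic shift without induction, and add the plain host for background. Start them all at an OD600 of 0.2 in your production medium. Measure GFP, density, glucose and ethanol at intervals through Tuesday morning, and again at 48 hours. The glucose and ethanol values will show when the shift occurred.

HXT7 should reach a modest peak near your harvest. SSA1 should show some expression on glucose and peak about a day later, but it could still be the brighter on Tuesday, so you need both.

As yield matters more to you than silence on glucose, take whichever gives more protein at 24 hours. If you can move the harvest to Wednesday, start with SSA1.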